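Reading hastily, I'd have said that a silent DNA sensor means the strand has failed to bind its target. In fact binding can persist while the signal disappears at one temperature and returns at another, probably because temperature reshapes the free strand. Testing at one value can make a working system look broken when its working range simply lies elsewhere.

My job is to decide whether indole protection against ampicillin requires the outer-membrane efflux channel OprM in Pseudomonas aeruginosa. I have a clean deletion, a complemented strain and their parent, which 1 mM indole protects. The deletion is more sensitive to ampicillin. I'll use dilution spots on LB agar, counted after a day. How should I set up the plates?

My strains correspond to different strands, and indole concentration to temperature. If I borrowed the parent's dose, I might miss the deletion's working range and wrongly find OprM necessary. Efflux mutants can need less indole, though I can't predict how much less.

Because deleting a gene can displace the protective dose, I'll tune both compounds. First I'll find equally inhibitory ampicillin doses. Then I'll cross those, and no ampicillin, with 0, 0.05, 0.1, 0.25, 0.5 and 1 mM indole, boxed separately, adding 2 mM if needed and tolerated. I'll claim a requirement only if the deletion is never protected and the complemented strain is.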